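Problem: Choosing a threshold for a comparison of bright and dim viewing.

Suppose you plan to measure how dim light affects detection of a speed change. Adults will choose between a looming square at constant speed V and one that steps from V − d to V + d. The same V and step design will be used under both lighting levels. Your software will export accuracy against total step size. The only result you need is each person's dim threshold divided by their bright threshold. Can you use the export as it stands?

Diagnosis: Total step size causes trouble when a step centred on the constant speed is compared with ordinary discrimination of two steady speeds. The step is 2d although the intervals differ by only d, and an observer who is just as sensitive in both tasks ends up with a threshold about 1.4 to 2 times higher for change. That comparison should be made on end speed minus V.

Your result is a ratio between two conditions that share one step design. The factor of two appears above and below the line, so 2d in dim light divided by 2d in bright light equals d in dim light divided by d in bright light. Rescoring would leave both the ratio and its confidence interval untouched.

Procedure:

1. Keep total step size in the speed units in which it is exported, using the same units for both lighting levels.

2. Fit accuracy against step size separately for each person and lighting level, with the same form of curve and chance performance set at 50%.

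3. Check that the tested steps bracket 75% correct, and read every threshold at that level.

4. Divide each person's dim threshold by their bright threshold. As an illustration, supposed steps of 3 and 2 units give 1.5, and their halves, 1.5 and 1, give 1.5 too.

5. Average the logarithms of the individual ratios, calculate a confidence interval, and convert the mean and limits back to ratios.

6. State in your methods that the thresholds are total steps centred on V, so that readers know what was measured.

Resolution: Use the export unchanged, and conclude that dim light raises the threshold for detecting a change if the interval for the ratio falls entirely above 1.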